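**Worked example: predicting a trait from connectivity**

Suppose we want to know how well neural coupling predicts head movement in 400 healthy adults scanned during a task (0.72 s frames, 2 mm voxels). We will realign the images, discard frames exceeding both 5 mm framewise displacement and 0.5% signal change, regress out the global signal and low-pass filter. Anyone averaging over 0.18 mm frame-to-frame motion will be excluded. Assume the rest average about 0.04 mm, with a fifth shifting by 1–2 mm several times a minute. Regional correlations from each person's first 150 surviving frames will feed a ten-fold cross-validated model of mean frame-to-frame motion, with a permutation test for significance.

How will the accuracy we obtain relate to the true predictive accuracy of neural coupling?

The central risk is that movement alters the images directly, so the model could predict motion from its own artefacts. Censoring will not prevent this, because a frame must exceed 5 mm as well as the signal threshold. Shifts of 1–2 mm, up to a whole voxel, all survive.

Participant exclusion does not catch them either. At about 83 frames per minute, three 1.5 mm shifts add only about 0.05 mm to the mean, leaving these people below 0.18 mm. Their 150 frames span 108 seconds and will contain roughly five such events, enough to distort correlations substantially. These same people will account for much of the variation in the target.

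Realignment leaves spin-history and susceptibility effects, global signal regression leaves spatially varying artefacts, and filtering spreads spikes into neighbouring frames. Cross-validation and permutation testing cannot help, because the association between artefact and motion is real and generalises to new participants.

The accuracy will therefore probably overstate that of neural coupling substantially, and could be significant even if coupling predicts nothing. Censor at roughly 0.2–0.5 mm or on signal change alone, remove adjacent frames, and do so before filtering. Predicting motion from a separate run also helps, although residual artefact may still inflate the estimate.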